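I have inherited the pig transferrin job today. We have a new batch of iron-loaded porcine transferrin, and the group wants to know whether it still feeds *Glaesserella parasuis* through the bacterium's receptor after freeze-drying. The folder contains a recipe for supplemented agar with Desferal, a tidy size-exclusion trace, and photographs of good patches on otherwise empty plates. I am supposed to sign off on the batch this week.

What would I see if the protein no longer engaged the receptor but leaked iron? I might see exactly these photographs. Other transporters could produce the patches, and neither the empty background nor the trace excludes that.

So I need a *tbpA* null and its parent first. I'll try 10–50 µg/ml Desferal, spreading 100 µl of log-phase cells at OD600 0.05 with no starvation step. Each plate gets 5 µl of the batch at 50 mg/ml, with a trusted batch, buffer and non-host transferrin beside it.

I can sign only if I find concentrations where the new batch feeds the parent well and leaves the null bare. I'll work comfortably above the bottom of that range, carry the null every time, and read five or six patches by OD600, each in 1 ml of buffered saline. If the null grows, I need more chelator.

I shouldn't borrow a cutoff. The numbers I know are for *Moraxella* on one agar, and leakage is the probable explanation rather than a measured one. My own titration has to settle it.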